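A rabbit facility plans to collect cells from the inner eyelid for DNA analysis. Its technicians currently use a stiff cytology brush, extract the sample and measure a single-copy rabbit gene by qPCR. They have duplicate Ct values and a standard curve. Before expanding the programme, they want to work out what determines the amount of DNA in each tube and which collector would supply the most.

Suppose the lining offers N cells. A device contacts a fraction c, detaches a fraction d of those, retains a fraction h and releases a fraction r. Yield is then proportional to N × c × d × h × r.

Stiffness mainly raises d, so poor fit or release can outweigh it. Abrasiveness therefore cannot rank devices. In healthy cats' eyes, small flocked swabs yield roughly fivefold more DNA than cervical brushes, which makes them worth testing in rabbits, where the advantage may differ.

Using both devices on each healthy, uninfected rabbit, with eyes randomised, makes N cancel on average. Using the intended extraction keeps r realistic.

Each PCR cycle multiplies the template by 1 + E, where E is the efficiency from the standard curve. At threshold, starting DNA × (1 + E)^Ct is constant. Defining ΔCt as brush Ct minus swab Ct gives:

Swab yield / brush yield = (1 + E)^(mean ΔCt).

With perfect doubling, two cycles means fourfold. Check the differences for normality, apply a paired t-test and choose by measured recovery.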